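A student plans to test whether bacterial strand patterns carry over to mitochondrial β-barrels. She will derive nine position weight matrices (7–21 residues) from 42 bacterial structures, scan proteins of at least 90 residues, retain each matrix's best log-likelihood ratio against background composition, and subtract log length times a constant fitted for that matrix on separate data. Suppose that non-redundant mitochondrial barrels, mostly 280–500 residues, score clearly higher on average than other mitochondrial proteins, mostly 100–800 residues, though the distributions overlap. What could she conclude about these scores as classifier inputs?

The higher scores suggest that bacterial strand patterns capture something in mitochondrial barrels. Length could mimic this, because longer proteins offer more windows for a chance match. However, the best chance score grows roughly with log length, which is exactly what she subtracts, using constants fitted on separate data. The barrels also lie within the length range of the other proteins, so any small residual bias is unlikely to produce a clear difference.

She can conclude that the scores carry useful information about mitochondrial barrels and are reasonable classifier inputs. Because the distributions overlap, they will not identify barrels reliably alone and are best combined with other features.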